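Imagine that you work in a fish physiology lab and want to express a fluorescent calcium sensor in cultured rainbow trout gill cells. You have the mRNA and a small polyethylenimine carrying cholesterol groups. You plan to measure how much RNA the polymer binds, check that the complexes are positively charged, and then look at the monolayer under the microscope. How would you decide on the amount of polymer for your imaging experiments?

Most of you would take the least that binds, especially if the cells glowed brightly. Now consider C14-PEI in adherent lung cancer cells. At mass ratio 4 and pH 7.4, it binds nearly everything, measures about +40 mV and gives brilliant expression. It also forms micron-sized aggregates and lowers viability. Double the polymer, and you get small particles and healthier, much dimmer cells. We suspect the aggregates cause both the brightness and the harm.

Your trout cells and carrier need their own answer. Fix the RNA dose, and make the lowest fully binding ratio, then twice and four times that. Measure diameters after complexation and in medium. Next measure viability and sensor signal, alongside medium alone, untreated cells and polymer alone. This reveals whether you have the problem, without explaining it.

If the low ratio is larger and more toxic, increase the polymer before trying acidic mixing, which loses more expression with C14-PEI. If everything clumps or harms cells, alter mixing or dose and repeat. Then choose the lowest dispersed, well-tolerated ratio you can image.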